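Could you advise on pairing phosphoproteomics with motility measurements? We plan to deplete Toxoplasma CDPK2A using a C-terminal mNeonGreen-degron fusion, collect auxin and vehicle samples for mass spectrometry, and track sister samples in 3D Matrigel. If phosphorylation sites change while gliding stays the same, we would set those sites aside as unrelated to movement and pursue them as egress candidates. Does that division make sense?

That rule could discard sites relevant to movement. In at least one line tagged this way, fewer parasites glide than in the parent even without auxin, and depletion causes no further drop. Egress still responds, so you could get a convincing but false egress-only picture.

Use CDPK2A with the degron and HA. Its baseline gliding matches the parent's, and auxin roughly halves the fraction moving. The fluorescent protein probably weakens the kinase, though differences in line construction could also explain the contrast. You lose live imaging of the protein, and the HA line still has plaque and competition defects without auxin.

First, confirm depletion by HA immunoblot, starting at 500 µM IAA for 3 hours. Next, track that line and its untagged parent, each with vehicle and auxin, in at least three biological replicates. Score the fraction moving, because speed misses this defect. If your line starts low and responds no more than the parent, treat gliding as unresolved and use an independent perturbation.

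Collect the mass spectrometry samples from the HA line once it passes that check.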